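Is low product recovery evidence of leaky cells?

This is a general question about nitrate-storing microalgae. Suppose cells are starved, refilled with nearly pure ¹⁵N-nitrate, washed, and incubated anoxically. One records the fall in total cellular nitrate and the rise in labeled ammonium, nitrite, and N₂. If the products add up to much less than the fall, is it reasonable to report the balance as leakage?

Most people subtract labeled products from nitrate consumed and assign the difference to a sink, which wrongly counts all unlabeled product as lost. Emptying a store can take under a day or over two, depending on the alga. Refilled cells may thus be only about half labeled, and even complete conversion would then resemble 50% recovery.

Sample the washed cells at time zero, at least in triplicate. Extract by repeated freezing and thawing, account for nitrate in carried-over water, and measure both ¹⁵N-nitrate and total nitrate. Their ratio is f. Divide each product's gain in excess ¹⁵N by f, then by the fall in total stored nitrate, counting two labeled atoms per ³⁰N₂. Sum these yields before considering leakage, which you can test by assaying the medium. If cells take up nitrate during incubation, track f throughout.

Frozen starting material will serve for a completed experiment. Otherwise, give the tracer-based yield as a lower bound and show how it varies with plausible f. Too few strains have been characterized to justify a default value.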